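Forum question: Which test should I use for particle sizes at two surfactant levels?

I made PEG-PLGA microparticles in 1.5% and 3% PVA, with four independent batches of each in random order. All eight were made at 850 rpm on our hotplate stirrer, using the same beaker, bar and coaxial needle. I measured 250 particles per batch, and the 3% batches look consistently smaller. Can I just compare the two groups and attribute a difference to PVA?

Yes, use Welch's t-test on the logarithms of the batch means, with four values per group. Exponentiate the difference and its confidence limits to report a diameter ratio.

Attribution becomes a problem when each recipe is made on a different stirrer model. That alone can move size by something like a third, even with matching rpm and consistent replicates. Your batches all came from one stirrer with the same beaker, bar and needle, so that explanation is absent. If the test supports a difference, report it as a PVA effect under your conditions.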